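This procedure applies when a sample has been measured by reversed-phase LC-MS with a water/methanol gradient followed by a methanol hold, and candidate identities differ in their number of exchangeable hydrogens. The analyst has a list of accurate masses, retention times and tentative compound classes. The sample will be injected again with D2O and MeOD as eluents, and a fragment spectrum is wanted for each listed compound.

1. Mark each target as eluting during the gradient or the hold, and flag surfactants with a polar head and long apolar tail. Their normal times are unreliable: surfactants in the hold can arrive up to about ten minutes earlier, sharpened and crowded near the gradient's end.
2. Schedule every hold target from two minutes before the gradient ends until after its normal time, because some move and others do not. Inspect the three minutes following the gradient first.
3. Give gradient targets about ±0.4 min, as they usually shift little.
4. For n hydrogens on O, N or S, add (n+1) × 1.00628 to the normal positive ion for [M+D]⁺, or (n−1) × 1.00628 to the negative ion for [M−D]⁻. Use inclusion lists, because signals roughly halve.
5. Inject standards, including late surfactants, in both eluents before tightening either set of windows. The evidence comes from one laboratory and column type, mainly for anionic surfactants.
6. Accept pairs on accurate mass, corresponding fragments and consistent movement of homologues, since the nearest peak may be another compound.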